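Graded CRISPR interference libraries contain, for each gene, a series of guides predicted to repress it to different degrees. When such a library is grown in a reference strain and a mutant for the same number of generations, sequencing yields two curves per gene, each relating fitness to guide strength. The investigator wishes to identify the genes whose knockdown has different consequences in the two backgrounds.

The natural first choice is to rank genes by the area between their curves. This serves gradual responses well, but it can overlook a highly sensitive gene that becomes more sensitive still. Both of its curves are at the fitness floor over most of the range, and a gap occupying a tenth of that range shrinks tenfold on averaging.

The remedy is to compare the intercepts as well. Scale strength from 0 to 1 and fit sigmoids that are free to start below zero fitness, since a guide predicted to be inactive may still repress. For all genes, compute the mean difference between curves and W = f_mutant(0) − f_reference(0). Obtain 95% intervals that include replicate variation, correct for multiple testing across both scores, and report the union of the two hit lists. A hit on W needs no support from area.

Evidence on how many genes this adds is limited, so retest important ones individually. Relative to a non-targeting control, a weak guide should distinguish the strains while a strong one impairs both. Where even the weakest guides saturate in both strains, use an earlier sample or label the gene unresolved.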